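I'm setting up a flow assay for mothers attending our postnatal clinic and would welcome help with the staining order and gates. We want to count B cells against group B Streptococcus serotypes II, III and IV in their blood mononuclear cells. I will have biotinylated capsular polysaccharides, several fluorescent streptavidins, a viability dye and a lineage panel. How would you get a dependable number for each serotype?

Those capsules carry sialic acid. Expect B cells that bind several serotypes, partly through Siglec-9, even with lineage gating and two-colour probes. After Fc blocking and surface staining, reduce this with 10 µg/mL anti-Siglec-9, then add multimers at 2.5 µg/mL for 30 minutes on ice. Assign every serotype its own two dyes and score only cells bearing precisely those two, recording multi-serotype cells separately. That gate may leave blocking little to change, so first run one mother's sample three ways, with no block, matched isotype and anti-Siglec-9, and compare the specific counts.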